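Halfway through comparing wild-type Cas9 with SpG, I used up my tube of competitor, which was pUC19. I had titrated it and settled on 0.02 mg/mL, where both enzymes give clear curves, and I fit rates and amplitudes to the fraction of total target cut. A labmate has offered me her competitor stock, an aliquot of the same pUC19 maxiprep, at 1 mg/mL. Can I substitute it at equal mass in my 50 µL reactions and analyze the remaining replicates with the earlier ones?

Yes, match the mass and carry on. Substitution by mass becomes unreliable when the kind of DNA changes, particularly from plasmid to sheared genomic DNA. That material has more varied sequence and many broken ends, and it can sharply reduce wild-type yield and leave PAM-relaxed enzymes without detectable product. Such a switch would need its own titration.

Your labmate's tube comes from the same plasmid preparation as yours, so the competitor has not changed and your existing titration applies.

Each reaction needs 0.02 mg/mL × 50 µL = 1 µg, which is 1 µL of her stock. Put it in the master mix with the target, then start with ribonucleoprotein as before. Keep your sampling times and fitting model, and calculate each enzyme's slowdown as its competitor-free rate divided by its rate with plasmid.

Combine the old and new replicates, and report the mean rates and amplitudes with their spread. Label the condition as 0.02 mg/mL pUC19 and note the change of tube in your notebook.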